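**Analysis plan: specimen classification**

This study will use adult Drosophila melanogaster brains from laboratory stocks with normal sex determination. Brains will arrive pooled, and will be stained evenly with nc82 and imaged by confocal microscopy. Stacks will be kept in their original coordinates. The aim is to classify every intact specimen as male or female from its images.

Staining with nc82 reveals neuropil, including four protocerebral regions that are visibly larger in males. Informed observers use them to sex unregistered stacks with essentially 100% accuracy. Scorers will train on depth-matched slices of known sex. They will first inspect the ring around the mushroom body peduncle, the arch above the central complex and their lateral junction, followed by the pars intercerebralis. Scoring glomeruli alone would omit the strongest evidence, since those first three regions outrank DA1 statistically. Each call will therefore rest on all four regions, with DA1 as support.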